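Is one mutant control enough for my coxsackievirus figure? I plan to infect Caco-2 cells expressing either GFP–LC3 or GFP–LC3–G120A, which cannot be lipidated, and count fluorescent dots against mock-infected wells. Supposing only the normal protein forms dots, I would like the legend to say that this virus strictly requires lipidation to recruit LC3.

Run both reporters in ATG5 knockouts beside parental Caco-2 cells before writing that. In HeLa cells carrying poliovirus, dengue or Zika, G120A barely forms puncta in the wild type, yet both reporters form them in knockouts, where lipidation is impossible. This isn't established for your system, but a strict requirement takes a knockout regardless. Match expression, subtract each group's mock count, and stain for p62 and your target membrane to exclude aggregates. If both reporters reach that membrane in knockouts, call lipidation dispensable there. If the membrane still forms but only normal LC3 in parental cells responds, keep your legend.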